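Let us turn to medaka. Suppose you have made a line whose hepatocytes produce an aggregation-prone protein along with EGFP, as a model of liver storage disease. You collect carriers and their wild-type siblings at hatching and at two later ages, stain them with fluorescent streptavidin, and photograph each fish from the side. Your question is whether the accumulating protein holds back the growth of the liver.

Using one stain on everybody sounds fair. But streptavidin finds the liver through the cells' own biotin, and you have deliberately made those cells sick in one group. Zebrafish livers overexpressing UHRF1 can stop staining while still plainly present. Should that happen here, you would mistake unstained tissue for missing tissue.

Whether it happens in your medaka is something you must find out. Preserve EGFP, choose a red streptavidin, and photograph both colors at every age. Confirm that wild-type livers stain fully, then look in carriers for green liver without red. If every liver stains completely, streptavidin will do.

Otherwise, go to an age when carriers show both signals and outline each liver twice, independently. Average the natural logs of the green-to-red area ratios, then exponentiate. Is the confidence interval tight around one, compared with the effect you care about? Is the ratio steady across sizes? Then use EGFP for carriers and streptavidin for siblings at all ages. If not, cut sections. Either way, examine some older fish anatomically, because sick cells can also silence a transgene.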